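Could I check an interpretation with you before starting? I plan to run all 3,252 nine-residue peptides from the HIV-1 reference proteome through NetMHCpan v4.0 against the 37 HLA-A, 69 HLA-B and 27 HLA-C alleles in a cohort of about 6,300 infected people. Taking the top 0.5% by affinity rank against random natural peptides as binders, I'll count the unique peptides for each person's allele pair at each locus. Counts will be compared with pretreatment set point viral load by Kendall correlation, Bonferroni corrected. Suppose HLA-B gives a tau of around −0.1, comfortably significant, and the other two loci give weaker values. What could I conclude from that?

A viral peptide has to be cut from its protein, transported into the endoplasmic reticulum, loaded onto HLA and held at the surface until a T cell arrives. Your count approximates only the binding step, and by set point some epitopes will have mutated away from the reference. Those mismatches should mostly blur a relationship. They are unlikely to erase its meaning, since early responses help establish set point and escape can cost the virus fitness. Viral load also cannot alter the inherited genotype behind the count.

The more substantial question is whether the infected cell is exposed by displaying more peptides or particularly useful ones. Your threshold gives roughly 16 binders per allele if HIV resembles the background peptides, so counts will reflect both heterozygosity and allele identity. A strongly protective allele such as B*57 could supply a good part of a tau this small if it also has a high count. That would affect the explanation while leaving the association real.

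You could conclude that people whose HLA-B pair is predicted to bind more HIV-1 peptides tend to have modestly lower set point viral loads. Ignoring ties, about 55% of pairs of people would be ordered in that direction. This is consistent with broader presentation aiding control, without establishing breadth as the cause. Adjusting for ancestry, homozygosity and known protective alleles would show how much breadth adds. The weaker HLA-A and HLA-C values fit HLA-B's established prominence, but don't show that those loci are irrelevant.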